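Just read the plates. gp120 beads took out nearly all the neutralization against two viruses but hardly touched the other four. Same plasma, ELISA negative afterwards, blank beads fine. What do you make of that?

My best bet is that the plasma has at least two antibody populations: one binds your gp120 and neutralizes those two viruses, while another doesn't bind it and handles the other four. The negative ELISA and clean blank beads say the depletion worked, though only for antibodies recognizing that protein.

Check which two viruses dropped. If they're tier 1, you probably removed ordinary V3 or CD4-induced antibodies, and the real breadth is still in the supernatant. V3 peptide competition would test the former. If they're tier 2, you may have a second useful specificity, such as CD4 binding site or V3 glycan antibodies, which you can test with D368R beads and N332 knockouts.

The remaining activity could target the apex, interface, MPER or N332 glycan site. Although familiar N332 monoclonals bind gp120, plasma responses to that site can survive adsorption. How often is uncertain and may vary by cohort, so check with knockouts. The activity could also recognize a gp120 epitope missing from your strain, especially if the two depleted viruses are its closest relatives.

Next, run depleted and blank-bead plasma against N160K and N332A mutants of two of the four viruses, with wild types and an HIV-2 MPER chimera alongside. Include a double knockout of N332 and a neighboring glycan, since these antibodies can use either. Look for threefold drops with the mutants, and confirm hits in the other two viruses. Include MLV if you haven't, since antiretroviral drugs also survive depletion. If nothing maps, adsorb with gp120 or a stabilized trimer matching one of the four.

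Keep the beads, because a pH 2.7 glycine eluate, neutralized immediately, should recover activity against the two depleted viruses.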